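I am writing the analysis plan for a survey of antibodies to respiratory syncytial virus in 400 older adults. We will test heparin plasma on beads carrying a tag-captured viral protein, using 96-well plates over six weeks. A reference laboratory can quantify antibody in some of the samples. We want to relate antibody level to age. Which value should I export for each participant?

Before picking a value, ask whether these people's curves will have a ceiling in common. A curve that flattens shows only that this particular sample has stopped giving more signal. If others flatten elsewhere, describing each by its half-maximal point erases the gaps between them.

Here the usual choice, a separately fitted EC50, would make participants with low plateaus look too strong beside those with high ones. If age mainly affects curve height, you could miss the relationship altogether.

Plasma plateaus in this kind of assay can be orders of magnitude apart, so readings that look saturated can still rank antibody levels, often far better than EC50. This is unexplained and rests on one laboratory's format, so write a pilot into the plan.

Take the samples going to the reference laboratory, covering weak through strong responses, and make eight fourfold dilutions beginning at 1/25. Put antigen-free beads in all wells and view the curves together, unnormalised. If their heights vary widely, use the area under the background-subtracted curve, with the same log-dilution limits throughout. Test whether log(antigen-bead signal / empty-bead signal) at 1/100 gives an equally good Spearman correlation with the reference results. If so, export that value for all 400 as a semiquantitative score, and titrate a positive pool on every plate to follow drift.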